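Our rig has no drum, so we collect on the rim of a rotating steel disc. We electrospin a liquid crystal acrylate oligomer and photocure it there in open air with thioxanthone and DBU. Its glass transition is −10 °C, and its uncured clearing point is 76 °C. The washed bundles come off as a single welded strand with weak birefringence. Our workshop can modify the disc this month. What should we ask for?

Ask for a way to hold the rim near 50 °C, such as an infrared lamp. On a disc, as on a drum, these soft fibers keep merging and relaxing until they crosslink. Cooling could prolong that interval, whereas warmth apparently speeds gelation more than flow and can improve both definition and alignment. Stay below the uncured clearing point. The evidence is limited and 50 °C is only a starting value, so collect bundles with and without heat, wash them in dichloromethane, and compare them by electron and polarized microscopy.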